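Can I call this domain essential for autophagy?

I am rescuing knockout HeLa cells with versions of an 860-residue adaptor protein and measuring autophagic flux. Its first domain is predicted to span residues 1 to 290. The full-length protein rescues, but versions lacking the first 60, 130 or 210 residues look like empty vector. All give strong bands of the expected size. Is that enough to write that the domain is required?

Best answer: Not yet, because removing more could bring function back. All three constructs retain a piece of the domain, which may misfold or inhibit the rest of the adaptor. They could share that one artifact, and strong bands do not show correct folding.

Delete the entire domain, trying several endpoints, such as 290, 300 and 310. Measure flux as a percentage of full-length rescue, with empty vector as zero. Reproducible rescue, even if partial, shows that the domain is dispensable in this assay. Until then, write that your truncations abolish function and that the requirement is unresolved.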